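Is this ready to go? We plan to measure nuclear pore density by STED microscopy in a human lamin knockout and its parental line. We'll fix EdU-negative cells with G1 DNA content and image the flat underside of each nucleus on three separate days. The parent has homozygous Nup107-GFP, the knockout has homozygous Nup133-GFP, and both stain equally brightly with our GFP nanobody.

Most reviewers would ask whether the knockout shifts the cell cycle, but selecting G1 cells covers that. My question is why the two groups have their pores identified by different proteins. When a large assembly is detected through one member, the number found may partly reflect which member you picked. Any discrepancy between Nup107 and Nup133 would be added to your lamin effect, inflating or masking it.

In fission yeast 3D-SIM, tagged nucleoporins give reproducibly different counts even when brightness and subcomplex match. Since the cause hasn't been identified, I can't say whether human cells or STED escape it.

Before starting, make a parental Nup133-GFP line. Establish its baseline over independent preparations with the Nup107-GFP parent alongside, which should show whether the tags disagree in your hands. Then compare knockout and parent using Nup133-GFP alone, staining and imaging them together each day and dividing each density by that day's parental mean.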